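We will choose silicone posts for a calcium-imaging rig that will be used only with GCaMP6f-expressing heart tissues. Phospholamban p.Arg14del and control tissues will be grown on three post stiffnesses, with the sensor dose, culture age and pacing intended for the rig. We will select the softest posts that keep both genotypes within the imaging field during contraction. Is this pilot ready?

Every tissue here contains a probe that touches its working machinery, and such probes can move a measurement away from its native value. In hippocampal slices, recording pipettes can make neurons seem sparsely connected, possibly because escaping solution suppresses transmission. GCaMP6f may well alter your tissues too, as it strengthens these mutants, probably by binding calcium, and slightly weakens controls.

That becomes an error when the result is taken to describe sensor-free tissue, as in estimating what the mutation costs. You are asking how far sensor-bearing tissues move, and only those will enter the rig. Any strength the sensor adds is strength that your posts must accommodate.

Run the pilot as written. Measure peak displacement in both genotypes, and take the softest posts that keep the most mobile tissues in view.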